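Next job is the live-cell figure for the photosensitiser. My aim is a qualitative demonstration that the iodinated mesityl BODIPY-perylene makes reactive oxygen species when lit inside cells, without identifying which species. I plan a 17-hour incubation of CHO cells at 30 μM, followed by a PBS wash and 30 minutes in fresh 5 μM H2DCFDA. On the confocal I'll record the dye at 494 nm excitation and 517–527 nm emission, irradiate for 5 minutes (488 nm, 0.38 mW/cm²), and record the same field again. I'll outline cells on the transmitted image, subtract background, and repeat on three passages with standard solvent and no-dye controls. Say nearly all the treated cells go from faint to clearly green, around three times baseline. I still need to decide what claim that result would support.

Imagine the cells turn green, the controls look fine, and our claim is still wrong. What could we have missed?

We might first blame the light, because blue illumination can oxidise the reporter and excite cellular flavins. But 0.38 mW/cm² for 300 seconds is only about 0.11 J/cm², a mild dose unlikely to triple the signal alone. More decisively, dye-loaded solvent controls given the same irradiation and confocal scans would brighten too. This explanation cannot hide behind a flat control.

Could the photosensitiser or a photoproduct supply the green emission? Its starting fluorescence is already in our baseline, so it would have to brighten substantially during irradiation. Treated cells without H2DCFDA would reveal that.

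The step those controls cannot see is the excited photosensitiser oxidising the reporter directly. To overturn our claim, this would have to account for the signal while producing essentially no reactive oxygen. That is unlikely in aerated cells. Iodination favours a triplet that oxygen quenches efficiently, and this lipophilic compound should sit mainly in membranes, while the deacetylated reporter is largely cytosolic. Even direct electron transfer would leave radicals that tend to reduce oxygen to superoxide. This chemistry prevents us from identifying or quantifying the species, but we are attempting neither.

Provided the identically illuminated controls stay near baseline, we can claim that the compound generates reactive oxygen species in CHO cells on 488 nm irradiation, as indicated by H2DCFDA oxidation. We should describe the threefold change as a rise in fluorescence and show the controls alongside at identical settings.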